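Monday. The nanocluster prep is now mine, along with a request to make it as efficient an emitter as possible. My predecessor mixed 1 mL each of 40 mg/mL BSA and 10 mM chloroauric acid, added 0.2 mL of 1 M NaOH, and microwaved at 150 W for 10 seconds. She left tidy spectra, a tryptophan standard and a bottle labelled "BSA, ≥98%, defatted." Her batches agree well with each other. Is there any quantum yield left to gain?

Add six palmitic acid molecules per albumin: that is my first move, and it should lift the yield by about a quarter. Our bottle already meets the biggest requirement, high purity. However, faithfully repeating her prep would leave out the bound fatty acids that help the clusters emit. They may stiffen the clusters' surroundings, though that is unproven.

The dose is 6 × 40 mg × 256/66,400, or 0.93 mg per batch. Since it also works immediately after synthesis, I can quarter one fresh batch and try 0, 1, 2 and 6 equivalents. That means 0, 2.6, 5.1 and 15.4 µL of a 15 mg/mL ethanol stock, each made up to 15.4 µL with ethanol. The evidence behind this dose is narrow, so I want to see a rising trend with our lot. Going higher has no established benefit.

I'll read dilute portions at the same age, exciting at 280 nm and integrating only the red band. Dividing each integral by its absorbance will rank them.

If we ever want an additive-free prep, I'll reorder ≥98% BSA that hasn't been defatted.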